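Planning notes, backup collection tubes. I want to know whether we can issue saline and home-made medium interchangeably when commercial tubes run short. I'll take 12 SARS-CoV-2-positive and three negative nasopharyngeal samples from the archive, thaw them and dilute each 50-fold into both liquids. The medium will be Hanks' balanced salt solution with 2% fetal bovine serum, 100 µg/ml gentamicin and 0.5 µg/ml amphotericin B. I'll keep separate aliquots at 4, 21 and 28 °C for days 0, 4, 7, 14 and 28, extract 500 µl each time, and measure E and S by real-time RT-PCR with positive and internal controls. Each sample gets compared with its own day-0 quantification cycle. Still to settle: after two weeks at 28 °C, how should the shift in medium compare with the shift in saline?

My assay responds to short, intact stretches of RNA, so virus can lose infectivity without losing signal. If the RNA were not surviving, both E and S would come up later while the internal control stayed steady.

Could swab microbes grow in the medium and hide positives? Glucose and serum would feed them at 28 °C, but the inoculum has been frozen and diluted 50-fold, and it faces gentamicin and amphotericin. A resistant organism might spoil an occasional tube, but shifting the whole comparison would take growth in many. Turbidity or a delayed internal control would help flag it.

Serum also brings ribonucleases. These should attack exposed RNA quickly, largely before the day-0 extraction, while RNA inside particles stays protected. A two-cycle disadvantage would require medium to retain only a quarter as much target as saline, which seems unlikely at 2% serum.

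After two weeks at 28 °C, I expect small, similar shifts in both liquids, roughly zero to two cycles, with any slight excess more likely in medium. Provided the day-0 values also agree, that would support issuing either for RT-PCR, bearing in mind that fresh swabs carry more mucus and microbes than these dilutions.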